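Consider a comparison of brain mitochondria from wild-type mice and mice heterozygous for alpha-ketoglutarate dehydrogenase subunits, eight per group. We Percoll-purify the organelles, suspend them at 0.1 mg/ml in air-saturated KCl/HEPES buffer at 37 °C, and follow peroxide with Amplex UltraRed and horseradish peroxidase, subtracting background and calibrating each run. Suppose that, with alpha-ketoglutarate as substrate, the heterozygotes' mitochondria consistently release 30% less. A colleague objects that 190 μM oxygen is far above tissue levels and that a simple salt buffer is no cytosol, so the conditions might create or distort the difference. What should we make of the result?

Your colleague is right that 190 μM oxygen is several times brain tissue levels, and peroxide production by flavoproteins can rise with oxygen. But both genotypes see the same oxygen, so it should scale their rates similarly. To create a 30% gap, it would have to affect their peroxide-producing sites very differently, whereas heterozygotes should mainly have less of the same enzyme. At 0.1 mg/ml, unequal oxygen depletion over a short run should also be minor.

The buffer lacks cytosolic scavengers, competing substrates and normal calcium and ATP demand. Those could change how much this enzyme contributes in a cell, but their absence is shared by both groups, and the matrix retains its own enzymes and cofactors. Your result also has a direct explanation: the complex makes peroxide at its dihydrolipoamide dehydrogenase subunit and supplies NADH to other producing sites, so having less of it should lower release on alpha-ketoglutarate.

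I would accept the result as a real genotype difference. Report that isolated heterozygous mitochondria release about 30% less peroxide on this substrate under these conditions, supporting a contribution from the complex. The objection limits extrapolation of that percentage to the living brain, but it does not undermine your comparison.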